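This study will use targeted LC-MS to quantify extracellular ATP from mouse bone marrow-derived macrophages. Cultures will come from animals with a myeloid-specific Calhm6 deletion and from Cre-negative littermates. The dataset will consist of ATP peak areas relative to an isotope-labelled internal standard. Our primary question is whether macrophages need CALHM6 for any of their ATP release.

A quick comparison after calcium chelation would wrongly suggest that they do not. That trigger suits CALHM1 but exposes no mouse CALHM6-dependent release, for reasons yet to be determined.

Samples will therefore come from sustained stimulation. After confirming deletion, we will culture unprimed cells in calcium-containing medium, at 150,000 per well in 48-well plates. They will spend three hours, without medium exchange, in 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to limit ATP hydrolysis. Each animal will also supply wells given ARL 67156 only.

The primary estimate will be the stimulation-induced increase in Cre-negative cultures minus that in deleted cultures. LDH will be reported alongside as a coarse check for unequal lysis.

This procedure is established with a luciferase readout, where baseline ATP is about 10 nM and wild-type values roughly double. We will therefore test whether LC-MS resolves such concentrations in spiked medium containing the inhibitor. If it does, we will proceed by LC-MS, and otherwise we will read the same supernatants by luciferase.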